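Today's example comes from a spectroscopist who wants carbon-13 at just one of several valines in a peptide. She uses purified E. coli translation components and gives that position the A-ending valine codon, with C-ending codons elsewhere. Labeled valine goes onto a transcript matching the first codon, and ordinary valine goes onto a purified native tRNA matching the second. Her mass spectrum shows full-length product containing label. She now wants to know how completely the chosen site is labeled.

Reporting the isotopic purity on the bottle could overstate her labeling, because it assumes that the transcript wins its codon every time. A native tRNA can take that codon despite a mismatch, probably because its modifications improve contacts with EF-Tu and the ribosome.

So her first move is to even the contest by making both readers as transcripts. She should also use hyperaccurate S12 ribosomes. Writing the anticodon base first, these reject the third-position G:A pair that threatens her here. They still admit C:A, so they would offer incomplete protection if she added a reader with wobble C.

How does she check? She loads each tRNA with a different valine isotopologue and verifies equal charged amounts by derivatization, nuclease P1 digestion and mass spectrometry. She translates one reporter per codon with about 5 µM of each tRNA for 30 minutes at 37 °C, without free valine or its synthetase. After removing natural isotope overlap, she divides each peak by the competitors' total. Remember that even a well-matched valine set can lose about a quarter of a codon to a rival.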